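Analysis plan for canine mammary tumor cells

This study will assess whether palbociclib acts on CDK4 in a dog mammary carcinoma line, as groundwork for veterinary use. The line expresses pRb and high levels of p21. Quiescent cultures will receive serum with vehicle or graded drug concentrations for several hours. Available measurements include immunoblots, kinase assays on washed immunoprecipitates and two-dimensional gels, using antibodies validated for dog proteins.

The primary endpoint will be phospho-pRb divided by total pRb in whole lysate, at a G1 time established by DNA labeling. This endpoint alone will determine the dose.

Secondary endpoints will come from parallel cyclin D1, cyclin D3 and p21 precipitates. For each, we will report recovered CDK4, cyclin and p21, activity divided by CDK4, and activating phosphorylation, calculated as the most acidic CDK4 spot divided by total CDK4.

The precipitates will be analyzed separately. Palbociclib should wash out and apparently leaves active complexes without p21, however common p21 binding was beforehand. Phosphorylation and activity may therefore drop in p21 precipitates yet persist in cyclin precipitates. Such persistence will not count as drug failure when the primary endpoint falls. A drop in p21 precipitates will count as supportive but nonspecific.

Because this expectation derives from qualitative work in one human line, we will run two checks. Continuous roscovitine will test whether loss of cyclin-bound phosphorylation is detectable. Cyclin D1 precipitation after p21 depletion will test whether the active kinase is p21-free.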